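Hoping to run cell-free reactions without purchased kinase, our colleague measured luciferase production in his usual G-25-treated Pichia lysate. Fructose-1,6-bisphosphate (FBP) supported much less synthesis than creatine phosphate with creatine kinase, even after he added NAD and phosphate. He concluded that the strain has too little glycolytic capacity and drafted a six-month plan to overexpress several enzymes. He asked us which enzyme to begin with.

These measurements do not yet justify changing the strain. G-25 retains the enzymes in the collected protein fraction while separating out small molecules, probably including some that glycolysis requires. That would penalise FBP and spare the creatine reaction. His failed rescue does not exclude this explanation, since supplying NAD and phosphate appears insufficient to undo desalting.

We recommend that he first prepare the existing strain without gel filtration or dialysis. This alone can overturn the result, with FBP producing on the order of twice the creatine phosphate yield. Evidence for that gain is sparse, but checking it takes days.

After cold bead-beating, he should clarify for five minutes at 1,500 g and ten at 8,000 g, then reserve a crude portion before desalting the remainder. Both portions should receive each energy source at 20 mM, with 35% lysate, a common reporter and no-template blanks. NAD should be included only if it proves helpful, because it can reduce crude-lysate yields.

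If crude lysate with FBP equals his best creatine recipe after separate tuning and replication, he has met his goal without any cloning.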